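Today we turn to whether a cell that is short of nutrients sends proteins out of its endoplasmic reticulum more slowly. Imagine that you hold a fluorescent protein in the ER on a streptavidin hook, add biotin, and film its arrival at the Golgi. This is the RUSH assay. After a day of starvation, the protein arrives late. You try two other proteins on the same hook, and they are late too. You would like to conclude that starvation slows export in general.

Ask what your stopwatch included. Biotin had to enter the cell, the cargo had to come off its hook, and only then could it travel. If starvation slows either of the first two events, all three proteins will be late even with normal export. You need measurements that do not share those events.

First, prepare fed, two-hour-starved and 24-hour-starved cells for every assay. The short starvation checks that each assay can detect slowing.

Second, alongside RUSH, use a fluorescent cargo fused to self-aggregating mutant FKBP, released with 50 µM synthetic FKBP ligand. Give each trigger in the cells' own medium, so that you do not refeed them.

Third, follow something with no trigger, such as ERGIC-53 SNAP-tagged at its native locus. Image every few seconds under inclined illumination, align new peripheral puncta at their appearance, and compare initial intensity slopes. This protein also recycles, so the slope is a proxy.

Fourth, for the released cargoes, record Golgi intensity G about every minute until it peaks. Use a Golgi marker, because starvation fragments the organelle. Fit (G − Gbaseline)/(Gmax − Gbaseline) to 1 − exp(−kt), adding a lag if the residuals demand it. The half-time is ln(2)/k.

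Fifth, begin with about 20 cells per condition and three independent experiments, and report each assay's starved-to-fed ratio with a confidence interval.

Now for the rule that matters most. Claim general slowing only when both release systems and the endogenous cargo agree. After prolonged starvation, RUSH can stay delayed while the other two look normal, although you must check the time course in your own cells. COPII levels and exit-site counts cannot settle this, since both can fall while transport recovers.

If only RUSH slows, call the effect specific to the cargo or assay. Two sensible but untested ways to distinguish these are to raise biotin until the kinetics stop changing in each condition, and to put one cargo in both systems. A delay that follows the release system suggests an artefact.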